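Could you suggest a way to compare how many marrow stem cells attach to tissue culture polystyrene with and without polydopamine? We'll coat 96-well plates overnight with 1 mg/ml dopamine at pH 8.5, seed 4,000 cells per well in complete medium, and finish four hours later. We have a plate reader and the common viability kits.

You would be using a total signal to judge an adhesive surface, which can mislead once attachment and division both contribute. Polydopamine can raise that signal early, then lower it over 24–72 hours, as cells in contact with it multiply more slowly while staying equally active. Labs differ on this unexplained effect, so it needs checking in multi-day cultures.

But slower division needs time to change cell numbers, and four hours falls well within the period when the signal reflects attachment.

The standard rinse and CCK-8 assay will do. Wash all wells identically to remove loose cells, add reagent, subtract matching cell-free blanks, and divide the coated reading by the uncoated one.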